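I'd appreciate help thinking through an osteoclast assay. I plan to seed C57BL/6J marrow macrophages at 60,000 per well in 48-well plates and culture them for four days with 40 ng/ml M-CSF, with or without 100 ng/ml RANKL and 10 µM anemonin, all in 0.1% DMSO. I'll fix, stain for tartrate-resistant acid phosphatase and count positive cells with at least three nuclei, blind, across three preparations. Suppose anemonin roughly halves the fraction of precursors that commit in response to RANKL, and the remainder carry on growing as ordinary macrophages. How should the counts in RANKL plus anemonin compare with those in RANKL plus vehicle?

Let's start with what we count: objects that are both phosphatase-positive and multinucleated, which requires commitment followed by fusion. Uncommitted macrophages may stain weakly, but they rarely have three nuclei, so they add little provided we can see cell boundaries. The wells without RANKL show that background. If anemonin did nothing, the two RANKL groups would match.

Could we lose osteoclasts because anemonin kills precursors? Halving the count that way would require substantial cell loss, and here the uncommitted cells keep growing. Toxicity therefore doesn't explain this case, and we should see plenty of healthy mononuclear cells between the osteoclasts.

Could fusion hide the effect? If vehicle wells merged into a few enormous cells, their count could fall despite greater differentiation. That would take extensive coalescence, which is more typical of overmature cultures than of day four and would be obvious on the plate. More likely, halving the committed cells leaves each with fewer fusion partners, so fewer reach three nuclei.

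We should therefore expect clearly lower counts with RANKL plus anemonin, with smaller osteoclasts among more macrophages, and almost none without RANKL. About half the vehicle count is a reasonable rough expectation, although fusion means the relationship need not be exactly proportional.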